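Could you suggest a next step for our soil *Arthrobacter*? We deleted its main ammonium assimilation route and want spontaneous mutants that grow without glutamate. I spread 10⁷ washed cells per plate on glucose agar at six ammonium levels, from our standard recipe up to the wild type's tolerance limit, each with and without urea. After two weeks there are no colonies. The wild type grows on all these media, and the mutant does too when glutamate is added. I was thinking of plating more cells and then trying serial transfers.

Go ahead and scale up. Blank plates can mislead when they offer only the standard amount of substrate, because an inefficient replacement enzyme may need much more. Your series already reaches the highest ammonium level the organism tolerates, so there is no further increase to try. Your controls also show that the media support growth. Rare mutations, or the lack of a usable route, are now reasonable explanations.

Grow several independent supplemented cultures, wash them, and spread a total of 10⁹ to 10¹⁰ cells over enough plates to avoid crowding. Use a medium from your series on which the controls grow well, and take viable counts so that you know how many cells you tested.

If that yields nothing, passage independent lines with limiting glutamate and periodically test them without it. Restreak and sequence anything that grows, then reconstruct the candidate mutations. The organism may have no enzyme capable of substituting, so set a stopping date and report a negative outcome with the media, cell numbers and duration.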